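"The antibody destroys the trimer" is the hasty reading when micrographs show antibody fragments only on isolated HIV envelope subunits. More likely, the closed trimer covers their site, and a version that opens more readily can show intact complexes. Any assembly may appear unrecognisable when its own subunits are in the way.

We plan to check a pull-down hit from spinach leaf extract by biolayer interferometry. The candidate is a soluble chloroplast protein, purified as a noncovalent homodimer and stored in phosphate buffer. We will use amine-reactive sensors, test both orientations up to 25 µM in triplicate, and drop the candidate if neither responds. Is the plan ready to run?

Both tests present the target in the same assembled state.

| Microscopy | Interferometry |
|---|---|
| Antibody fragment | Bait |
| Closed trimer | Purified dimer |
| Isolated subunit | Possible monomer in extract |
| Bare trimers | Flat traces |

The rejection rule could therefore discard a real partner. In surface plasmon resonance, a dimeric hit can fail both ways yet bind once split, apparently at its interface. For this protein and instrument, that is a suspicion to test.

Add a step that separates the subunits, since merely loosening them may not suffice. Load the candidate sparsely with light activation. After negative intact tests, dip it in 10 mM glycine for 30–60 seconds, trying pH 3 before approaching pH 2. The loading signal should roughly halve in running buffer, but it measures optical thickness, so confirm doubtful losses by surface plasmon resonance. Retest with bait and unrelated control proteins, and reject the hit only if verified monomers are also negative.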